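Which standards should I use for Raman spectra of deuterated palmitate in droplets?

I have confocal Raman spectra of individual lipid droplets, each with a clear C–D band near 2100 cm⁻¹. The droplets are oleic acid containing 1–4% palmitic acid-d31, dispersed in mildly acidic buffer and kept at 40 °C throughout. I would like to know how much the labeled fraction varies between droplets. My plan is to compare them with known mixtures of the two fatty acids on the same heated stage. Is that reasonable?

Yes, those are the right standards.

Mixtures of these two acids cause trouble when they are used to read chain order in cells loaded with palmitate. Such cells can have ordered droplets whose narrow C–D band the mixtures fail to reproduce, and phospholipid references are then needed. Your droplets, however, are themselves a few percent palmitic acid dissolved in warm oleic acid. Sample and standard are the same liquid, so there is no mismatch to correct.

Weigh out standards from 0 to 5% palmitic acid-d31, warm them until clear, and let them settle at 40 °C. Measure several positions in each with the settings you used for the droplets. Subtract the background and a local baseline, integrate the C–D band over 2000–2300 cm⁻¹, and divide by the area of the oleic C=C band near 1655 cm⁻¹. Water also contributes there, so take care with the buffer subtraction.

Regress that area ratio on the known palmitic/oleic ratio and read each droplet off the line. Repeat measurements of a single droplet will show how much of the spread is noise.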